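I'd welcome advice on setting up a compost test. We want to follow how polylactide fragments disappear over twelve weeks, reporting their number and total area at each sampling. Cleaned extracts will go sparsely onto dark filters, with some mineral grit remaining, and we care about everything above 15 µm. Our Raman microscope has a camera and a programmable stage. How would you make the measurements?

You will be reading disappearance as a result, so be wary of any method in which a weak signal also looks like disappearance. Detection usually gives out at an object's periphery first, and the smaller the object, the more of it is periphery.

In a quick Raman map sorted by clustering, polylactide rims can go unassigned and whole fragments can drop out. Both number and area may then read low, area especially. As fragments get smaller, you could credit the compost with removing plastic that is still on the filter. Not all labs see the same losses, so check on your instrument.

Clamp each filter flat and photograph it in darkfield, with more than about 50 pixels on your smallest fragment. Threshold locally, in separate passes for large and small particles, and validate against hand-marked images from both early and late samples. Give each particle about 20 s of Raman acquisition near its centre, then count the library-confirmed polylactide and add up its optical area. Before trusting any mapping shortcut, compare it with those totals on an early and a late filter.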